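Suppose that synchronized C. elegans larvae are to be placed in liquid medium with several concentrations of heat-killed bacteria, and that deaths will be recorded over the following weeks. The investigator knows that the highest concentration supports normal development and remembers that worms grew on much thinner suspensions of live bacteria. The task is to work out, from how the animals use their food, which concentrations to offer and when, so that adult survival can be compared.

Each adult lifespan arises from two successive events: a larva matures, and the adult later dies. An underfed larva may instead arrest as a dauer and supply no adult lifespan.

As a simple model, let C be the standard food concentration and T the minimum live-food concentration for maturation. Suppose heating leaves a fraction f of some essential nutrient. After dilution by a factor D, larvae mature when

fC/D ≥ T, or D ≤ fC/T.

For live food, f is 1, and the allowable dilution can be a few tens. For heated food it can fall below two. Success at D = 1 establishes only that fC/T is at least 1, so even halving may stop development. Nutrient loss is the likely explanation, but the nutrient is unknown and the threshold is weakly documented.

The inequality concerns larvae, which gives the main rule: keep D = 1 until young adulthood, then wash the animals and assign their rations. Any live rearing food calls for a carryover check.

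If larvae must also be restricted, the limit has to be measured.

1. Keep heating time, heating temperature, storage and crowding constant, since these can move f or T.
2. Offer the actual batch to L1 larvae at 2C, C, 0.75C, 0.5C and 0.25C. Matching live cultures isolate the contribution of heating.
3. Calculate p = adults/larvae seeded each day for about a week. Identify dauers by their thin, dark bodies, absent pumping and survival in 1 percent SDS.
4. Retain concentrations where p approaches 1, and schedule from their maturation times. A small p means that survival would be measured in a selected few. In that case, lower D, increase C or restrict adults alone.
5. Establish that each group is adult before recording deaths, and remeasure p for every batch.

Nothing in this inequality says which ration extends adult life. The survival comparison must answer that.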